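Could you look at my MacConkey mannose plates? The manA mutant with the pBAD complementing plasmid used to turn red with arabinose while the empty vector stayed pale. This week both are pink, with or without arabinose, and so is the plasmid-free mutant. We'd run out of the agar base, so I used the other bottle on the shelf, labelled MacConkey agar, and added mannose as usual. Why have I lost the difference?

The other bottle almost certainly contains lactose. Standard MacConkey agar has 10 g/L, whereas MacConkey agar base leaves the sugar out. If your strain is Lac-positive, it can make acid from lactose regardless of manA, the plasmid or arabinose, which explains why even the plasmid-free mutant is pink.

Check the ingredients on the label first. To confirm, streak the plasmid-free mutant on that agar with no added mannose. If it still turns pink or red, you have your answer.

For the next attempt, these are your options, best first:

1. Borrow or order lactose-free base. Add sterile mannose after autoclaving at your usual concentration (typically 1%), along with antibiotic and arabinose as before.
2. Make the base yourself. Per litre, use 20 g peptone, 1.5 g bile salts No. 3, 5 g NaCl, 30 mg neutral red, 1 mg crystal violet and 13.5 g agar, at pH 7.1.
3. Score growth on M9 with 0.2% mannose and any supplements the strain needs. Only the complemented mutant and wild type should grow, in about two days. Include empty vector with arabinose, since an Ara-positive host can grow on the inducer itself.

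Check the genotype too, because many common pBAD hosts are Lac-negative. If yours is, or the mutant stays pale without mannose, lactose isn't the explanation. I'd then suspect glucose or another sugar in the mannose stock, especially if it's new, so try a fresh one. If the uninoculated agar also looks unusually pink or red, check its pH, as an acidic batch can tint everything.

Put wild type and the plasmid-free mutant on an antibiotic-free plate from each new batch, and read the colours at 16 to 18 hours, since they drift with longer incubation. There's no reason to rebuild your strains on the strength of these plates.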